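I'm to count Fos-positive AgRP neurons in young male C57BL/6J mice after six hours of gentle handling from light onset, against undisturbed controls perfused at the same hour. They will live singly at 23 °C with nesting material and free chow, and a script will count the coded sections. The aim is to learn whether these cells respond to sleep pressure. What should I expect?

Counting bias comes to mind first, but coded sections and a script take care of it. I'm more struck that these cells already have a known input which the procedure could move. When an intervention reaches a detector by two routes, the signal doesn't reveal which was taken.

AgRP neurons respond to hunger, and handled mice can lose about 5% of their weight even with chow available. I might then see more Fos and wrongly call the cells sleep sensors. If my mice eat heavily instead, a real activation might be damped. Both are conjectures, and the feeding evidence is itself mixed: depending on the laboratory, mice may eat as usual or more than double their intake. I need to know what ours do.

Before perfusing anything, I'll measure food eaten, allowing for spillage, and compare post-treatment weights with each animal's mean at that hour on two earlier days. Increased eating would call for matched intake or no food in either group, and wouldn't clear them of a deficit. Weight loss would call for more than pair-feeding. I'd add undisturbed mice without chow for those six hours, checking that they sleep and lose as much. I'd also consider supplementing handled mice enough to hold their weight, with sleepers on the same diet. Neither control is validated, but a response to sleep pressure should differ from fasting and survive supplementation.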